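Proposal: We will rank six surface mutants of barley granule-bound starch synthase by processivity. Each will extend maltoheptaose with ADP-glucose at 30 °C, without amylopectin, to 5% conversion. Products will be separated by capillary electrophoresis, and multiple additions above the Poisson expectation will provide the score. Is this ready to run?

Review: The score assumes that a product reacts as readily as its precursor. Wherever the product is the better substrate, it is picked up again unusually often, as though it had never been released.

Your acceptor sits just below such a step. For unknown reasons, the barley enzyme is nearly three times as active on eight glucose units (DP8) as on seven, and changes there from apparently distributive to apparently processive. The rate difference alone would put multiple additions on about 7% of products, against your expected 2.5%. A mutant that merely lost its length preference would seem to have lost processivity.

Please don't rely on DP7 alone. For each protein, measure initial rates from DP3 to DP10 at equal, subsaturating molarity. Follow maltotriose alongside DP8 or longer, at or above that protein's jump. Compare both with a distributive simulation built from its own rates, at equal glucose incorporation, and rank the mutants by the excess on the long acceptor.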